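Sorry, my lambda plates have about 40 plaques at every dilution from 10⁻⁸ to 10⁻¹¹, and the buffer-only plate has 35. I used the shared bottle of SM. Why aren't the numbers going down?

Your shared SM is most likely contaminated with phage. The buffer-only plate should have no plaques, and every dilution is almost entirely SM, so each gets the same background of 35 to 40. If you plated 100 µL, that's about 350 to 400 PFU/mL. Your own lambda is adding little or nothing at these dilutions, so you can't get a titer from them.

The next suspect is the host culture, or the magnesium or maltose added to it, followed by the top agar or a contaminated pipette. To separate them, plate your current cells with no buffer, with the shared SM and with fresh sterile SM, then repeat with a fresh culture from a single colony. Plaques only with the shared SM implicate the bottle, while plaques on all the old-culture plates implicate the cells. If everything has plaques, replace the top agar, broth and supplements, clean the pipettes and restreak the host from the freezer.

You can repeat the titer the same day with fresh SM, fresh cells and filter tips, changing tips at each step. Spot 10 µL of each dilution from 10⁻² to 10⁻⁸ to find the range, since your stock may be weaker than you expected. Meanwhile, label the bottle as suspect and warn the others who use it.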